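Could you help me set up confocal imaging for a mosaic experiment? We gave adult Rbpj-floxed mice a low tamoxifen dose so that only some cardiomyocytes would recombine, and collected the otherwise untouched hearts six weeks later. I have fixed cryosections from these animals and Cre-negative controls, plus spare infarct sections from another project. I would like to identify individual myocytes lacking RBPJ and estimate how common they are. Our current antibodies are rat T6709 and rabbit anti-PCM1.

Switch to a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, before using any valuable sections. T6709 staining follows Notch activation, and quiet adult myocardium gives hardly any signal even though it contains RBPJ. Intact cells in your mosaic would resemble their deleted neighbors, and you cannot count on amplification to separate them. Then proceed as follows.

1. Pilot the staining on Cre-negative sections, with and without heat retrieval. Other groups have had mixed results, and the evidence is mainly qualitative chromogenic staining, so compare both clones on your confocal. Use an infarct section as the positive control for T6709, with an adjacent section stained for total RBPJ.

2. Mark myocytes with mouse anti-α-actinin. Your PCM1 antibody shares a host with D10A4 and would need direct conjugation or a validated sequential protocol.

3. Block in 5% BSA and leave the primaries on overnight at 4°C. Begin with D10A4 at 1:300, moving toward 1:2,000 if you amplify.

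4. Wash and apply fluorescent secondaries for one hour at room temperature. Add wheat germ agglutinin and DAPI to place each nucleus within its cell boundary.

5. Inspect the controls for clear nuclear and faint cytoplasmic signal. If they are blank, verify the clone before adjusting detection. Keep the condition that best distinguishes control nuclei from negative myocyte nuclei in the mosaics.

6. Acquire every sample with the same settings. Call a myocyte negative only when its nucleus lies within the imaged volume and nearby non-myocytes are positive, showing that the stain worked at that spot.

7. Estimate overall loss as 1 − (positive fraction of myocyte nuclei in mosaics ÷ positive fraction in Cre-negative hearts). This corrects the total for missed nuclei, but calls on individual cells are trustworthy only if nearly all control myocyte nuclei stain.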